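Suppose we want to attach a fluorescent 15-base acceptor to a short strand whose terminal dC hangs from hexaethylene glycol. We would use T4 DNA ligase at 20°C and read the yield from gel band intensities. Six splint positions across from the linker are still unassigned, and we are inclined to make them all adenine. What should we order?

Yield depends strongly on the unpaired bases facing the tether: six adenines give roughly a tenth to a fortieth of the product from six thymidines.

Joining requires the tether to bridge those bases. Assuming adenines stay stacked, six span about 29 Å, likely holding the junction out of reach. Two bases span only about 19 Å and should fit.

Order two unpaired thymidines, which give about 90% ligation in six hours. Run 3.3 µM substrate with 4 µM ligase and no more than 33 µM ATP, beside a mismatched-splint control.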